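The serum in a culture dish contains a lipid called S1P. Block an enzyme that makes S1P inside cells, and surprisingly little may happen at selective doses, possibly because serum covers the shortfall. You could wrongly dismiss the enzyme.

Or leave a particular enzyme out of a cell-free protein factory. Its activity persists, because it contaminates the other purified ingredients, and adding more seems to matter little. Both systems appear to have an income that is missing from our accounts.

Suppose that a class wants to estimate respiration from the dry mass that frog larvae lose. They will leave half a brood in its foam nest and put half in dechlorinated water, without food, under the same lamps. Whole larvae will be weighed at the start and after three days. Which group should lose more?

You might pick the active swimmers. But their water, like the serum or the impure ingredients, may bring in unrecorded material. Swallowed debris adds mass even undigested, so they could lose less, and the class would underestimate their respiration. We cannot predict the balance.

In one frog, at least, larvae can acquire full guts and produce feces within two days in visibly clean water, while those in the nest keep guts full of yolk. Have the class inspect both groups at the start and at short, matched intervals, scoring yolk, foreign material and feces separately. Only weights from before ingestion should be read as faster or thriftier use of yolk.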